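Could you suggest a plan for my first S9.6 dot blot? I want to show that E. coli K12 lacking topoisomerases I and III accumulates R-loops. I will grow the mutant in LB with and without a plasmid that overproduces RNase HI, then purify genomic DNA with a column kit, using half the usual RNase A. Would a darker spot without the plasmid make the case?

It would not. Double-stranded RNA can survive that extraction and bind S9.6 strongly, especially in your mutant without extra RNase HI. Rescue can therefore fade a spot whether it holds hybrids or RNA.

Digest every sample with RNase III. I recommend these conditions, though they have not been compared with others. Give two 300 ng aliquots 2 U each in RNase III buffer, adding 0.8 μg of RNase HI to one. After 3 hours at 37°C, extract with phenol/chloroform, ethanol-precipitate and blot equal amounts together. Compare only the signal that the added RNase HI removes.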